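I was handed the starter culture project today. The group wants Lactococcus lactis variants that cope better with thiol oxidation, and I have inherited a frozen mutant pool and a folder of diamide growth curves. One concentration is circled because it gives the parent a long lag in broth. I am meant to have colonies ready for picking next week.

I can't assume the circled dose permits colonies. Those curves probably show millions of cells exhausting diamide together, while my plated cells will sit alone with more diffusing in. Heat-shocked Bacillus subtilis can need tenfold less on agar, though I don't know the factor for Lactococcus.

I'll try fresh plates at zero, 0.025, 0.05, 0.1, 0.15 and 0.2 times that dose, plating exactly as for the real selection. The steps must be small, since twofold either way could spoil it. I'll scale up whichever gives clean colonies without satellites, extending the range if none does.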